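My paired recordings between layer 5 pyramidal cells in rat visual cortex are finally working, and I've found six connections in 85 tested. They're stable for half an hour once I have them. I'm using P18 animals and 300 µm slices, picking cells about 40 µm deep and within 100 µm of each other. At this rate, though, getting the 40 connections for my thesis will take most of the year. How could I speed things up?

Go deeper first, to about 60 to 100 µm, where fewer axons are cut, and choose somata within 50 µm of each other. Your 7% is close to the usual 10% or so, so expect a modest improvement. Pick thick-tufted neighbors whose apical dendrites run parallel to the slice surface, and consider 350 µm slices.

The bigger gain comes from more pipettes. A pair tests two directed connections, a triplet six and a quadruplet twelve, so borrow a manipulator and amplifier channel if you can.

With only two, test both directions using 20 to 30 averaged sweeps. If they're unconnected, keep the better cell and replace its partner. For plasticity experiments, limit that reuse because of washout.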